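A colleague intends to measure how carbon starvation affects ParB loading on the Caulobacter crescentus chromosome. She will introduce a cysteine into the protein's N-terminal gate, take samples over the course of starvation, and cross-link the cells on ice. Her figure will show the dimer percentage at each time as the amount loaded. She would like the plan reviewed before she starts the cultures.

Validate the readout first. In chilled Bacillus subtilis, well-localized normal ParB barely cross-links at the gate, while hydrolysis mutants cross-link strongly even without strong parS sites. Whether Caulobacter behaves likewise isn't established. Cross-link your allele with and without strong parS sites, in a background that tolerates their absence. Include a C-terminal cysteine control, and fix the chemistry if it fails. If the signals separate clearly, confirm that they track ChIP through starvation before calling them loading. If the control works but both are faint or similarly strong, use ChIP and imaging.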